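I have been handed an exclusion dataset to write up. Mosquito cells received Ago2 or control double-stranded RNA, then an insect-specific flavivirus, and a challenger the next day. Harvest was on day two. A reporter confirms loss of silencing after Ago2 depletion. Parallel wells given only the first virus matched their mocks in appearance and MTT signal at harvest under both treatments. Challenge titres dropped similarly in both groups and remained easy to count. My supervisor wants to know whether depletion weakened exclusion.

My first thought is whether the depleted cells were still fit to grow the challenger. When RNA interference is disabled, an ordinarily gentle virus can injure cells enough to lower titres by itself, and that can disguise a lost mechanism. It would matter if infected, depleted cells were less viable, or if nobody had looked as late as harvest.

Here the parallel wells answer that. They received the first virus, were assessed on the harvest day, and were healthy under both treatments. I can take the titres at face value and do the standard analysis.

For each independent replicate, I will calculate log10(challenge-only titre / pre-infected titre) within each treatment. I will then estimate the difference between treatments with a confidence interval, and put the MTT and reporter readings in the same figure.

Provided that interval excludes a meaningful loss, I will write that Ago2 depletion did not weaken exclusion over these two days. I see no reason to request more experiments before drafting it.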